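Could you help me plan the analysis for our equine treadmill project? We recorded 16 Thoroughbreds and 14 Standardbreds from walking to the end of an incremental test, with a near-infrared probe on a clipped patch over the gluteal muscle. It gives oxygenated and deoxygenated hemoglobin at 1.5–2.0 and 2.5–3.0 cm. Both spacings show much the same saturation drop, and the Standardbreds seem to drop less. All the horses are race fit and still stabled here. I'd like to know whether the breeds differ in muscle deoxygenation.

Light collected at both spacings has sampled fat as well as muscle. A thin absorber such as skin pigment mostly shifts the intercept of log amplitude against distance, so a calculation based on the slope largely cancels it. Millimetres of fat do not cancel. Because fat's saturation changes less during exercise, it can reduce both drops by similar amounts, even in fit animals. Your breed difference could therefore be a difference in fat cover.

1. Measure adipose thickness at the exact probe site in every horse, for example by ultrasound. This matters most, so do it before their condition changes.
2. For each spacing, add the oxygenated and deoxygenated signals, which include myoglobin, to get HbT = HbO + HbR. Then calculate SmO2 = 100 × HbO/HbT.
3. Take each horse's fall from walking to the final stage. Avoid a standing baseline, since starting to move may change tissue geometry as well as blood flow.
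4. Calculate 100 × (HbT_long − HbT_short)/HbT_short. Muscle is richer in hemoglobin than fat, so a positive value suggests layering even when the saturations match.
5. Plot and fit fall = a + b × thickness for each spacing, and report b with its confidence interval. A negative b supports dilution. Check whether sex or fitness could explain it, and whether it appears within each breed. A flat line is inconclusive with few horses or a narrow thickness range.
6. If falls depend on thickness, describe them as probably attenuated and include thickness in the breed comparison. If you cannot measure it, state that fat's contribution is unknown.

Report the matching drops only as showing that the choice of spacing made little difference. The evidence behind this advice is limited and comes from human thighs, so your own plots must show whether it applies to horses. Without a muscle-only reference, they cannot give you the true fall or a correction factor.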